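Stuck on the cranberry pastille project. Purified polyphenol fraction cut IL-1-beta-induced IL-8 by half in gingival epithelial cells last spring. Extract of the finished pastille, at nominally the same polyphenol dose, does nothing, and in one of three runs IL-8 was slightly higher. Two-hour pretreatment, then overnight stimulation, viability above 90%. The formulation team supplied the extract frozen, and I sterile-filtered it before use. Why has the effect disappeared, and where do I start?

My best bet is that the cells are getting much less free polyphenol than the nominal dose. Cranberry proanthocyanidins bind strongly to gelatin and other proteins, and to some gums. Freezing and thawing can encourage those complexes to precipitate, and your filter would then remove them. The membrane itself can also adsorb polyphenols, especially if it is nylon.

Start by measuring what you are dosing. Run a DMAC assay for proanthocyanidins on the thawed, well-mixed extract, its supernatant after spinning, and the filtrate, alongside the purified fraction. Folin is less useful because sugars, protein and ascorbate interfere. A drop after spinning indicates precipitation, so try fresh, unfrozen extract. A further drop after filtering indicates adsorption, so compare low-binding membranes and discard the first millilitre.

If it is low throughout, the polyphenols were either never extracted or were degraded during cooking. Ask the formulation team for the recipe, process temperatures, extraction method, some blank extraction fluid and a placebo pastille. Extract a pastille with 70% acetone and assay that. Good recovery points to poor release in the original extraction, while poor recovery suggests heat damage or very tight binding, calling for later addition of the cranberry or a different base.

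Then run one plate with the purified fraction, pastille extract, placebo extract and placebo spiked with the fraction, each with and without IL-1-beta, plus vehicle controls. Keep your timings and match pH and osmolality. If the team extracted in artificial saliva, compare that blank with plain medium, since even salt-only saliva can raise IL-8 in oral epithelial monolayers at normal viability and could mask your effect. If it does, use less saliva or extract in medium.

If the fraction works in blank extraction fluid but fails in placebo, the base is binding it or masking its effect. If placebo raises IL-8 above the blank, suspect sweeteners, acids or flavours. In either case, try C18 cleanup of the solvent extract after evaporating the acetone, and dose by measured content. If the fraction itself fails in plain medium, try a fresh stock and check what has changed since spring, particularly serum, passage and IL-1-beta lot.

I wouldn't read anything into one slightly higher run. Do look at your next used filter, though, because a pink membrane is a quick clue that cranberry material is staying behind.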